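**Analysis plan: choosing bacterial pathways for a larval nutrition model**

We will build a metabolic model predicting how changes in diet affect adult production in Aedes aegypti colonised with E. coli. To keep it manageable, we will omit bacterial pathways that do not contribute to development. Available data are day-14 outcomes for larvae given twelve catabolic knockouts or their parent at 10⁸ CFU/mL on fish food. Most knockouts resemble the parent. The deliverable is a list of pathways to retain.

**Rationale.** No pathway will be omitted on the existing data. Heavy inocula can conceal contributions, probably because broth-grown cells bring metabolites that would otherwise be made from the diet. Pruning on those results could remove the very reactions linking diet to development. Additional replication at 10⁸ would not prevent this, so the list will depend on a low-dose retest.

**Procedure.**

1. Every knockout and its isogenic parent will be tested concurrently at about 10³ and 10⁸ CFU/mL, with equal food and uninoculated controls. Cells will be washed and doses verified by plating.
2. The parent must reliably support development at the low dose. Failing that, we will titrate upwards and adopt the lowest effective dose.
3. Individually housed sterile first instars will be scored daily for 14 days as adult, stalled or dead, in five independent replicates.
4. Viable bacteria will be counted in water over time and in fourth instars, particularly at the low dose, since colonisation defects can depend on dose.
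5. We will fit the binomial mixed model `adult ~ strain * dose + (1 | replicate)` and contrast each knockout with its parent within dose, with multiplicity-adjusted tests and intervals.

**Decision rules.** A pathway will be retained as a metabolic contributor if its knockout yields fewer adults despite normal counts and complementation restores the yield. Recovery at 10⁸ will be recorded as masking. If counts are also reduced, the pathway will be retained but flagged as possibly acting through bacterial growth or colonisation. Omission requires a low-dose confidence interval excluding a meaningful loss, which we set in advance at ten percentage points. Inconclusive pathways will stay in.

**Limits.** Evidence for masking covers only fatty acid degradation in this host on fish food, and the threshold dose is unknown. The paired doses will test it for our other pathways. Each classification will state its dose and diet.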